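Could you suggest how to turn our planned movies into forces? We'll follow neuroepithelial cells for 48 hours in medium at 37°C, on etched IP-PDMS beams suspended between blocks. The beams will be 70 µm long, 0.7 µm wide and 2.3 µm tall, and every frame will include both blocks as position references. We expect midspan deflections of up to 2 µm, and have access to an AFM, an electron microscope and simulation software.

Stage drift is the obvious hazard in a long movie, but having both blocks in view lets you subtract it. The harder matter is that your spring is long, thin and unable to pull its ends inward. Any such structure can store a lengthwise stress, which makes its stiffness depend on its history and surroundings as well as its shape and modulus.

Here the stress may come from shrinkage during fabrication, with liquid relieving part of it, although that hasn't been tested. Either convenient shortcut would mislead you. Putting electron microscope dimensions into a model without prestress would make the cells look three to eight times too weak. Using the AFM in air would make them look about six times too strong, because immersion alone softens these beams that much.

Calibrate them submerged. Print some near the substrate edge and mount it at 90°, so that the AFM pushes across the thin width. Choose a calibrated tipless cantilever whose stiffness, k_c, is within threefold of 0.002 N/m. In liquid, take slow curves on rigid substrate and at midspan, and divide the rigid slope by the beam slope to get S. Then k = k_c/[(S − 1)cos²θ], where θ is the cantilever tilt.

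Repeat in warm medium over the 48 hours, expecting little further change. Push to the full 2 µm, since linearity is established only to about 2 nN, or roughly 1 µm. If the response is straight, multiply live deflections by k. If it bends, read forces from the measured curve, without adding a theoretical large-deflection factor.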